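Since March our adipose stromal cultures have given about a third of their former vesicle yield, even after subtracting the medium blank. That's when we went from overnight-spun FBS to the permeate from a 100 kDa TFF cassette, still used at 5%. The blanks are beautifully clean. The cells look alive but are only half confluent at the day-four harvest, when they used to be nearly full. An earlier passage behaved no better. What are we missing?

Your TFF is probably stripping out growth support along with the vesicles. A 100 kDa membrane retains lipoproteins, attachment proteins, carrier-bound growth factors and often much of the albumin, so cells survive but divide slowly. Half as many cells would explain much of the loss, so compare yields per cell.

Measure protein in the permeate and starting serum, then run four-day growth counts in 5% permeate, 10% permeate and 5% spun FBS from one lot. Don't count on 10% to compensate. If spun serum also fails, check the lot and test for mycoplasma.

The simplest fix is returning to spun FBS with matched blanks. For cleaner blanks, try PEG, which spares far more protein than filtration. Add 25 mL sterile 50% w/v PEG 6000 per 100 mL FBS, leave overnight at 4°C, spin at 1,500 g for 30 minutes and use the sterile-filtered supernatant at 5%. It's less established and leaves residual PEG, so check growth and include a PEG-only control in functional assays.

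Alternatively, grow to 70 to 80% confluence in ordinary FBS, wash twice, and collect in permeate medium for 24 to 48 hours, checking vesicle activity as well as viability. Avoid pooling preparations from before and after March.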